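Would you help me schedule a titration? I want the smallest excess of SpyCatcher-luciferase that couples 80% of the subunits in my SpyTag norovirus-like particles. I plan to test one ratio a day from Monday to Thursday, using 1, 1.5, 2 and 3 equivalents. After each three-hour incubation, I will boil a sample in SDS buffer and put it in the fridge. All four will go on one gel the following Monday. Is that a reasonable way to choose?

Change the schedule so that the boiled samples never wait. With SpyCatcher and these particles, long storage after SDS denaturation makes coupling look more efficient than it was. This comes from hands-on experience and not from published data, but it bears directly on your choice. Conjugate formed in the fridge gives the same band as conjugate formed during incubation, so an inadequate ratio could appear to reach 80%.

Cast the gel first, start all four reactions together, and boil and load them at three hours. For each lane, divide the conjugate signal by the sum of the conjugate and uncoupled capsid signals.

Should you ever need to hold samples, boil the two partners separately in sample buffer and mix them at their usual gel concentrations. Run this mixture and a boiled reaction both immediately and after the longest hold, at your storage temperature. Storage is acceptable only if the mixture stays free of conjugate and the reaction reads the same both times.

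For this titration, do everything on Monday and choose the lowest ratio that reaches 80% on that gel.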